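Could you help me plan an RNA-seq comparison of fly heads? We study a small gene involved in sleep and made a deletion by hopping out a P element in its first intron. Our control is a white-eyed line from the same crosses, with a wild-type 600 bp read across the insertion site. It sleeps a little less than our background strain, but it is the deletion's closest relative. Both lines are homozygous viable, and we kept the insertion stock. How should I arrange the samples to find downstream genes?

Verify the control before making libraries, because every fold change will be measured against it. An excision line can read perfectly at the insertion site while carrying an indel of a few bases 1–2 kb away. If yours is partly mutant, real targets could shrink or vanish from the comparison, and extra replicates would not remove that bias. Its reduced sleep is another reason to check.

1. List the control as intact at the site but unverified in the flanks, and extract DNA from homozygous adults.
2. Cover the promoter, the full transcript and a minimum of 2 kb in each direction with overlapping PCR products. Allow roughly 5 kb.
3. Sequence them all. This matters most, since a band of the expected size can conceal a small indel.
4. Read that region in the insertion stock, the background strain and the deletion line too. The assembly alone cannot tell you which variants are new.
5. Repeat the PCR independently for any change found only in the control, including intronic or untranslated ones.
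6. Measure sleep with the control chromosome over a spanning deficiency, your deletion and mutations in nearby genes, alongside matched background crosses. Failure to complement the first two implicates your locus, while complementation suggests another cause. If the locus is implicated but its sequence is unchanged, extend the search.
7. If the line appears mutant, confirm the gene by transgenic rescue and measure its RNA and that of its neighbors. Normal abundance would not clear the line.

Such distant lesions have been described only in a few lines, so I cannot give you the odds. Your own sequencing is the way to find out.

If the control passes, use it. Otherwise, keep it as a possible allele and validate another excision. Then collect at least four independent pools of heads per genotype, matched for age, sex and time of day. Include the background strain, and spread the genotypes evenly across preparation batches.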